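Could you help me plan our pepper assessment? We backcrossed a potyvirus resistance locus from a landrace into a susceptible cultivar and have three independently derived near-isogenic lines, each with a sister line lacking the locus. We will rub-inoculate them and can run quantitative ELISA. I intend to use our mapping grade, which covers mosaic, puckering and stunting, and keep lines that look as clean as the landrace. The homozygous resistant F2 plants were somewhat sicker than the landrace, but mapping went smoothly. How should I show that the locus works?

Your homozygous F2 plants were sicker than the landrace, which suggests that this locus supplies only part of its protection. Your lines could carry a tenth as much virus and lose their mosaic, yet still pucker. Puckering would then set the grade, and your rule would discard useful lines.

First, make the susceptible sisters your benchmark and drop the requirement to resemble the landrace. Look back at the F2 heterozygotes too. If they were intermediate, dosage probably matters, so confirm that your lines are homozygous.

Second, grow about ten inoculated plants per line, which can reveal large effects, plus buffer-rubbed mocks of each. Have someone code the pots.

Third, and most important, record mosaic, puckering and stunting in separate columns, judged against the matching mocks. Use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout, adapting the wording for stunting. Do not total the columns or keep only the worst.

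Fourth, assess around days 10, 14 and 28, shifting dates to suit disease in the sisters, since protection seen early may fade. Run a Mann–Whitney test for each symptom between each line and its sister, and correct for multiple testing.

Fifth, estimate virus in young leaves by ELISA against a dilution curve. Fold reduction is the sister's load divided by the line's load. The evidence for symptoms splitting comes from one geminivirus system, so plot each symptom against load to see what happens in pepper.

Finally, repeat with the responsive symptom declared beforehand. Reproducibly lower load and at least one milder symptom across lines establish resistance, which is incomplete if other symptoms remain. Milder disease at the same load suggests tolerance. Rub inoculation needs no check for blocked Agrobacterium delivery, but your conclusion covers the whole introgressed segment. If a cloned candidate later fails, check its splice isoform and protein accumulation before rejecting it.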